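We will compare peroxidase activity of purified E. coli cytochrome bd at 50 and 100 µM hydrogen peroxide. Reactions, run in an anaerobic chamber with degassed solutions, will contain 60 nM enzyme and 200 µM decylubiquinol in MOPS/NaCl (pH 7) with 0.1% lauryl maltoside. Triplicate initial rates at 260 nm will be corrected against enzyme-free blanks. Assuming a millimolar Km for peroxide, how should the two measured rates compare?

Let's start with what the readout relies on. Following donor oxidation works for ordinary peroxidases because peroxide is their only available acceptor. Our enzyme is also a fast oxidase, so oxygen would give the same quinone signal, and an enzyme-free blank would miss it.

How much oxygen would we need? To flatten the comparison, it must be supplied at a rate approaching the peroxide rate. A chamber at a few parts per million leaves roughly nanomolar dissolved oxygen, against 50 to 100 µM peroxide. Even a micromolar remnant from degassing would be consumed within seconds by 60 nM oxidase. We can let that happen, see a flat baseline, and then start with peroxide.

Could peroxide itself supply oxygen through trace catalase activity? That contribution would also be roughly proportional to peroxide at these concentrations, so it would affect the absolute rate while leaving our ratio nearly unchanged. Quinol is in excess and identical in both reactions.

So we should see about twice the rate at 100 µM as at 50 µM. The ratio is 2(Km + 50)/(Km + 100), with Km in µM, giving 1.91 for a Km of 1 mM and 1.98 for 5 mM.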